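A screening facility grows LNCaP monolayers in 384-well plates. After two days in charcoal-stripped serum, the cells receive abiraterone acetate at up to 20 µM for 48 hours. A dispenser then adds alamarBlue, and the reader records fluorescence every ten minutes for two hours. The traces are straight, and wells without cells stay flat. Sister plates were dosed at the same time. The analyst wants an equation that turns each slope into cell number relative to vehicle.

Start from what produces the slope. Each living cell converts resazurin to fluorescent resorufin. With N cells, each reducing dye at rate q, the blank-corrected slope is

S = k × N × q,

where k is an instrument constant. Dividing by vehicle, marked 0, gives

S/S₀ = (N/N₀) × (q/q₀).

Relative slope equals relative cell number only if treatment leaves q alone. In androgen-deprived prostate cancer monolayers, abiraterone acetate appears to raise q, as does enzalutamide. Expect steeper traces with increasing dose, especially at 10 and 20 µM, while DNA and ATP hold level or slip slightly.

Straight traces show only that the rate was steady during the read. Flat blanks cannot help either, because when N is zero, q drops out of the signal.

Two unknowns need a second measurement. DNA signal D is approximately proportional to N, so substitution gives

R = (S/S₀) / (D/D₀) ≈ q/q₀.

The procedure follows from this equation.

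1. Confirm by titration that the seeding density lies in the linear range.
2. Measure DNA and ATP at every dose on the sister plates, inspecting morphology before lysis.
3. Subtract each assay's blanks, using drug plus dye without cells for the slopes.
4. Divide each readout by its stripped-serum vehicle. Keep a complete-serum vehicle as a separate reference, since stripping itself lowers all three readouts.
5. Report D/D₀ as relative cell number. This is the equation the analyst needs.
6. Calculate R. The slope overstates DNA-estimated cell number by 100 × (R − 1) percent.
7. If R exceeds one consistently in independent experiments, report increased reducing activity per unit DNA. Claim growth only if DNA or counts rise.

The evidence for this effect comes from one laboratory, and the responsible enzymes are unknown, so estimate R on your own plates for each drug.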